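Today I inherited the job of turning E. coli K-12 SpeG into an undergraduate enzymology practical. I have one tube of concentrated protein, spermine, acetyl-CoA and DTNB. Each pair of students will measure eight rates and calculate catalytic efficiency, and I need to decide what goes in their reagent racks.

My instinct is to hand out enzyme in buffer to add last, but with SpeG that can cost about a thousandfold in apparent efficiency and bend spermine curves into sigmoids. Spermine also binds allosterically, apparently priming the protein. I will therefore put spermine in every enzyme dilution and count the carryover. Students will pre-incubate enzyme at each spermine concentration, then start with acetyl-CoA. Beforehand, I will find the wait after which rates stop changing. Evidence across homologs is thin, so I will also try unprimed enzyme under identical conditions.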